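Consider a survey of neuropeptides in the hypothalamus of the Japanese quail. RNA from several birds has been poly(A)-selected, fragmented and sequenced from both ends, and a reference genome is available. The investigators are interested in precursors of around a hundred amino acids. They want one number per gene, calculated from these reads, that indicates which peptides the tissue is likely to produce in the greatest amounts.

Sequencing samples fragments, so depth at a position roughly tracks the number of RNA molecules containing it. Only molecules containing the coding sequence (CDS) can yield peptide.

Ignore the 5′ leader for simplicity. Let the CDS occupy a fraction f of the transcript at depth d, and let the 3′ untranslated region (UTR) have depth r × d. Whole-transcript TPM is approximately proportional to the average depth:

d × [f + (1 − f) × r].

With uniform coverage, r = 1 and this reduces to d. But if f were 0.1 and r were 20, it would be about 18d, enough to promote a minor peptide despite length normalisation. We should therefore measure d directly.

First, locate it. Use splice-aware genome alignment, and correct each candidate's CDS boundaries against the reads. Isolated CDSs make poor references when scarcely longer than a fragment.

Second, exclude both UTRs from counting. Apportion multimappers fractionally, and merge inseparable paralogues.

Third, since many fragments only partly overlap a short CDS, count bases, taking mate overlaps once:

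d = aligned bases within the CDS / CDS length.

Fourth, remove the effect of library size:

CDS-based TPM = 10⁶ × d / Σd,

where the sum covers all coding genes in that sample. Rank on the mean across birds.

Fifth, calculate r and conventional TPM for diagnosis. Lacking an accepted threshold, judge r against similarly long transcripts in the same library. Elevation throughout points to degradation plus poly(A) selection, while a lone outlier points to gene-specific behaviour or an annotation or mapping mistake.

Sixth, inspect coverage for top genes and those sharply reordered, confirming reads over the mature peptide. When UTR reads cause the discrepancy, follow d.

This argument excludes 3′-tag libraries, which target UTRs deliberately. It is also unbenchmarked and says nothing about translation, processing or peptide lifetime, so test the ranking by mass spectrometry where feasible.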